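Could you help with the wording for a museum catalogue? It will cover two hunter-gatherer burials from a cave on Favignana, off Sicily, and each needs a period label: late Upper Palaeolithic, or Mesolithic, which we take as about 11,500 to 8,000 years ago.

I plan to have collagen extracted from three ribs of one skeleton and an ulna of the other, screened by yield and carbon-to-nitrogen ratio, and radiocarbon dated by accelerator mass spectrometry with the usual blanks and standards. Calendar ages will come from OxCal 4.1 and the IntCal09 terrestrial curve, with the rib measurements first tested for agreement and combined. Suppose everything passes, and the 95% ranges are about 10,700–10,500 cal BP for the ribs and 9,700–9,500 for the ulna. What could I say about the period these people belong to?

The measurement responds to the proportion of carbon-14 in the extracted collagen, which reflects both the time since death and the carbon the person ate. If these people were really late Upper Palaeolithic, clean collagen would give ages beyond about 11,500 cal BP. A false Mesolithic result would therefore require younger carbon, enough to shift the ribs by at least 800 years and the ulna by 1,800. Roughly, that means 3% and 7% modern carbon respectively, and considerably more if the contaminant were old soil material. Such amounts are unlikely in extracted collagen that passes the quality checks and blanks, particularly where three ribs agree.

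Seafood acts in the opposite direction and is a reasonable concern at a coastal site. Marine carbon is depleted in carbon-14, so a terrestrial calibration could make a later individual look too old. However, the Mediterranean offset is roughly 400 years for a wholly marine diet, and roughly 100 if a quarter of the collagen carbon came from the sea. To fall after 8,000 years ago, the ulna would need to be at least 1,500 years younger and the ribs 2,500. Even very heavy seafood consumption falls well short, and any correction moves both further from the Palaeolithic boundary.

IntCal09 has been superseded, but revisions in this interval are roughly decades to a century. Recalibration could refine the printed figures without changing either label.

Both burials can therefore be labelled Mesolithic. The first entry could read, “Mesolithic hunter-gatherer, about 10,600 years ago, directly radiocarbon dated from bone,” and the second could use the same wording with “about 9,600 years ago.” An optional shared note could add, “Seafood in the diet may make these dates slightly too old, but would not alter the period.”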